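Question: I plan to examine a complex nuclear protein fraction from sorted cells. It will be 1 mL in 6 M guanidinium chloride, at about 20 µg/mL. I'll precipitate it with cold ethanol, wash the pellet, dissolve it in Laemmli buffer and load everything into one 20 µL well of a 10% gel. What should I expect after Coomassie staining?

Best answer: Removing an awkward solvent is sometimes needless work, because enough analyte can separate despite a precipitate. Guanidinium extracts can be loaded at about 3 M, with an early pause for flushing and fresh buffer, probably because protein moves into the gel ahead of the deposit.

That shortcut needs a detectable amount of protein in one well's volume. After dilution and sample buffer, yours would supply 0.16 µg, spread over many bands, which is too little for a Coomassie pattern. Precipitation is the right choice because it also concentrates your sample.

With reasonable recovery of your 20 µg, expect an ordinary lane with the major bands visible. The wash removes the guanidinium, so dissolve the pellet thoroughly, boil, load and run normally.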